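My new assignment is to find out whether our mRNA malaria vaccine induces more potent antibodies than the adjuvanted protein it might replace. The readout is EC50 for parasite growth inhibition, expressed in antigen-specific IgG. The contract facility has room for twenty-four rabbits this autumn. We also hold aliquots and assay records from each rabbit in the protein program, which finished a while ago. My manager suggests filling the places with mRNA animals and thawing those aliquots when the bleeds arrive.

Suppose the mRNA antibodies came out twice as potent. Could I credit the vaccine? I could not, since two cohorts on the very same regimen can sit two- to threefold apart. Thawing old aliquots onto my plates would just measure that cohort difference faithfully. I know this rests on little data, but I have no assurance that ordering the same breed prevents it.

So some of those places must go to the protein. I'll randomize the autumn rabbits among mRNA, the original protein regimen and negative controls, running over the same period with matched intervals from final dose to bleed. The old records give me s, the spread of log EC50 as a standard deviation. For ten per vaccine, the confidence half-width is about 2.1 × s × √(2/10), which I need well below the log of the fold margin we agree beforehand.

My answer will be the geometric mean EC50 ratio between autumn groups, with its interval. The aliquots get two smaller jobs. Against their own records, they reveal drift or freezer damage. If that looks clean, comparing them with the autumn protein rabbits tells me whether cohort or lot seems to matter.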